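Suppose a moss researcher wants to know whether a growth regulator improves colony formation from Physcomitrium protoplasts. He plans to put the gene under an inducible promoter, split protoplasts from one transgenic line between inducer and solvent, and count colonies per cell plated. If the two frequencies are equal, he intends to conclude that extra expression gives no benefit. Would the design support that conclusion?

Call the wild-type frequency in solvent W. Carrying the construct adds B, and applying inducer adds I. His cultures measure W + B and W + B + I, so subtracting leaves only I. Any benefit in B cancels, and equal counts cannot support his conclusion.

B is positive in Arabidopsis XVE-YUC1 protoplasts, which form callus more often than wild type while uninduced. In moss, it is a risk to check, and finding B requires measuring W. He should plate identically treated wild-type moss at every inducer dose, including zero, and subtract its frequency from the line's.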